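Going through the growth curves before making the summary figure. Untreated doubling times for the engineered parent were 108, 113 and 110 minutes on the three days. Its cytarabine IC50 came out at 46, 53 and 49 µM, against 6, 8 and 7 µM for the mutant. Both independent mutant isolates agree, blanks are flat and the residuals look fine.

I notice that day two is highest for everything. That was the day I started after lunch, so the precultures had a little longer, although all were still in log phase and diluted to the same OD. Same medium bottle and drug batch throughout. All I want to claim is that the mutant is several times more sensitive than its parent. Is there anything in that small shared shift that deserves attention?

No, nothing there needs chasing. Your doubling times span less than 5%, and that IC50 spread is ordinary day-to-day variation. The longer preculture might have contributed, but the parent-to-mutant ratios are 7.7, 6.6 and 7.0, so the conclusion holds on every day, and two independent isolates support it.

For the figure, plot the individual IC50s on a log axis, join parent and mutant values from the same day, and give the isolates different symbols. You can write that "the mutant was about sevenfold more sensitive to cytarabine than its parent (mean IC50 7 versus 49 µM, three independent experiments)." Keep all three days and go ahead.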